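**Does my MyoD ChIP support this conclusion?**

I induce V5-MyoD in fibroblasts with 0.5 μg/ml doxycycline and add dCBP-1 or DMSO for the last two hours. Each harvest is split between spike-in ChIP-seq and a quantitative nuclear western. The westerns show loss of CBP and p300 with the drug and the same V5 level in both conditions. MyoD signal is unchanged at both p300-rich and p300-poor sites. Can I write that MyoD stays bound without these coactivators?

**Best answer:** Yes, provided you limit the claim to the two hours you tested.

This design goes wrong when the degrader increases expression from the inducible construct. The additional protein can compensate for poorer binding, leaving a flat ChIP result that spike-in normalisation does nothing to correct. The remedy in that case is to find a separate doxycycline dose for the treated cells that brings their protein back to the control level.

Your split harvests settle the matter. Nuclear V5-MyoD is the same in the material you actually used for ChIP, so you are already comparing like with like. Changing the dose now would only create an imbalance.

Go ahead with your existing normalisation. Plot the treated-to-control ratios for the two classes of site, show the spread between replicates, and include the westerns. You could write, "CBP/p300 is largely dispensable for maintaining MyoD occupancy during a two-hour degrader treatment." Avoid extending that to initial recruitment, because MyoD was present before you added the drug.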